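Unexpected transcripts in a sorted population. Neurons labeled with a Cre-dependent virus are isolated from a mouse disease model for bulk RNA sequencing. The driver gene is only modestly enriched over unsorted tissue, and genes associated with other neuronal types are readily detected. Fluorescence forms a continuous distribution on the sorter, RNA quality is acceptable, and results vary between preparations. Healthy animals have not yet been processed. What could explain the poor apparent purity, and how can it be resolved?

The likeliest explanation is contamination during sorting. With continuous fluorescence, the gate can admit autofluorescent cells and unlabeled neurons carrying fluorescent debris, in proportions that vary between preparations. However, the disease may also lower driver expression in correctly labeled cells, so that gene alone is a poor measure of purity.

The quickest way to separate the causes is to process healthy and diseased animals together, with uninjected and virus-injected Cre-negative controls. Keep some tissue for in situ hybridization against the reporter, the driver and two unexpected genes.

- If labeled cells look correct in sections but both groups sort poorly, the problem is the sort or ambient RNA. Remove debris and myelin, wash well, and select singlets using viability and nuclear dyes. Gate conservatively against uninjected tissue, plotting the reporter against an empty channel. Inspect sorted cells under a microscope, and test cell-free supernatant for ambient RNA. Glial transcripts in the existing data would also suggest contamination.
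- If Cre-negative animals show labeling, the virus is leaking, which often produces a dim population. Reduce the dose three- to tenfold or change the prep.
- If healthy samples are clean but diseased cells have little driver RNA in sections, their state may have changed. The reporter stays on after recombination even if the driver switches off. Cells that lost detectable driver RNA shortly before injection may also retain enough Cre to be labeled. To check, stain for Cre protein at the injection age and look for more Cre-positive, driver-negative cells than in healthy mice. Confirm identity with several independent markers, and if Cre counts have fallen, inject before disease onset to limit bias from cells that have already lost Cre.
- If labeled cells in healthy sections contain the unexpected transcripts, the line may mark a broader population than assumed. Check a single-cell atlas, and consider a Cre/Flp intersection.

Before sequencing again, compare bright, dim and negative fractions by qPCR, including the reporter transcript. Also calculate the enrichment ceiling: if the target cells supply a quarter of the tissue's RNA, a perfect sort gives only fourfold. If whole cells remain impure, sort tagged nuclei or use single-cell sequencing, which can distinguish a mixture from an altered population.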